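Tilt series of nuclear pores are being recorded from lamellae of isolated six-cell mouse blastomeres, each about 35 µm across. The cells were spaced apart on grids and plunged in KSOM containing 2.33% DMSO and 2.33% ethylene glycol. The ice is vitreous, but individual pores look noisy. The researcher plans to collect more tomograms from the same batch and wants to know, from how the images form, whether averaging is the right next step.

Continue collecting and averaging. Signal depends on the difference in scattering between protein and solvent. Cryoprotectant narrows that difference, so the best dose is the lowest that vitrifies. Signal is therefore wasted when single blastomeres inherit the whole-embryo dose of 7.5% of each agent.

These cells already received 2.33%, and 1.75% vitrifies such cells incompletely, so there is no useful surplus to remove. Low-exposure images are inherently noisy. Summing N aligned particles multiplies signal by N and independent noise by √N, which improves their ratio by √N. More pores are what this average needs.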